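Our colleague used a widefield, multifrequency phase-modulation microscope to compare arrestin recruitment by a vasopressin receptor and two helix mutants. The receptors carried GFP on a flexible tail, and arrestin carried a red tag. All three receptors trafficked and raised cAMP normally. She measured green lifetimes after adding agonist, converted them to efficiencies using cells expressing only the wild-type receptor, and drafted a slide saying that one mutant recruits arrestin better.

Using one wild-type reference is customary, but it counts any intrinsically shorter mutant lifetime as extra recruitment. On any instrument, a remote mutation may bring a baseline change comparable to FRET itself, even in a functional receptor. Whether this is common remains unclear, and her data cannot exclude it.

She should measure each receptor with and without red arrestin in one sitting, matching agonist, compartment and settings. Each receptor's own amplitude-weighted lifetimes then give E = 1 − τ(with)/τ(without). The slide's claim depends on the advantage surviving that calculation.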